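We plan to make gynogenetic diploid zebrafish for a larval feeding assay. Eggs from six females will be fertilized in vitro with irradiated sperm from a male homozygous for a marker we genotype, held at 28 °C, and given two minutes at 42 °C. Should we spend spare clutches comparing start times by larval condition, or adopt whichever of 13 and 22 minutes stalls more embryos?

Paternal contamination is the usual fear, but your marker will expose that. I would question choosing a harsh treatment by its immediate effect when you need the animals days later. A treatment can do its job at several stages while doing different amounts of damage at each.

Here a stall reports doubling, and says little about who will live to feed. Either time could look excellent and leave you mostly with deformed embryos.

Spend the clutches. Health depends on the stage heated, and for unknown reasons the best-tolerated moment lies between your two candidates. It is a gap of about two minutes, near 18 minutes, after the pronuclei fuse and before prophase. Shock sibling groups every two minutes from 12 to 24, adding 13, across several clutches. Keep clean one-cell and two-cell stalls, score morphology at one day and swim bladders at five to seven days, and choose by healthy larvae per treated embryo.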